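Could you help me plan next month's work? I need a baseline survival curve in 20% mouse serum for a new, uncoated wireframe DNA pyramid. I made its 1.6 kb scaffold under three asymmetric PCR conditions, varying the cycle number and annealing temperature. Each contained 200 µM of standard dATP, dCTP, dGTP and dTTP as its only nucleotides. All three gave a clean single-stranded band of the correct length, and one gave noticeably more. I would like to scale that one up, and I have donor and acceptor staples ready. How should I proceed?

Scale up the condition with the highest yield, as you propose.

Choosing by yield becomes risky when α-thio-dNTPs are added to protect a scaffold from nucleases. The polymerase then keeps working at shares that spoil folding, so one holds the share to about 15–20% and judges by assembly and survival. Your reactions contain only standard nucleotides. All three make chemically the same strand, and the most productive one carries no such penalty.

1. Repeat your best condition in several tubes, keeping the primers, magnesium and cycling unchanged. Gel-purify the single-stranded band, pool it and measure its concentration. Each 100 µL of folding mixture will take 2 pmol.
2. Combine 20 nM scaffold with 200 nM of each staple in TAE with 12 mM MgCl₂, and run your normal annealing ramp. Prepare a donor-only pyramid and a donor–acceptor pyramid in parallel.
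3. Confirm assembly by gel and microscopy, as you would for any new shape. If it looks poor, examine the usual suspects, such as staple design, magnesium and the ramp. Remove free staples before taking fluorescence readings.
4. Put matched concentrations of the two versions into 20% mouse serum from one lot, with replicates and a serum blank. Read the donor immediately and then at regular intervals for at least ten hours.
5. Subtract the blank and work out E = 1 − I_DA/I_D at each time. Here I_DA is the donor signal from pyramids carrying both dyes, and I_D is that from donor-only pyramids.
6. After the last reading, add DNase and wait for a steady signal, which gives E_digested. Plot (E − E_digested)/(E_initial − E_digested) against time.

Do not be surprised if most of these unprotected pyramids are lost within ten hours, although the rate will depend on the shape and the serum. Report the curve as integrity near the labeled site, and save some of that serum lot for later comparisons.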